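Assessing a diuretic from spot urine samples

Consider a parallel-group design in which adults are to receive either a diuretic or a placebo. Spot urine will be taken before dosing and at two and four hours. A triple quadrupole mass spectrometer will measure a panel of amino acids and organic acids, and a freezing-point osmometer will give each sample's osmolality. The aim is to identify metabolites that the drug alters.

Establish that each reading dilutes with the urine before dividing it by osmolality. One that stays constant becomes proportional to 1/osmolality, so treated urine at a third of the placebo osmolality would show a spurious threefold drug effect. This arithmetic applies to any instrument, although the number of affected analytes must be checked for each panel.

Plot raw concentration against osmolality on logarithmic axes, overall and within each group and time. A slope near one supports division, whereas a tight, horizontal band calls for scrutiny. Inspect the smallest peaks against a limit such as 10:1 signal to noise. If, as is likely, quantification fails through signals fading toward background, the most dilute specimens will suffer most.

Before discarding anything, run serial dilutions of pooled urine over the sample range, with water blanks. Normalized values should remain level. An analyte that passes but is flat in patients may really be rising and deserves further examination.

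Begin by excluding analytes that are broadly unreliable, or both narrow in range and independent of osmolality. Normalize the remainder, and never divide imputed constants.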